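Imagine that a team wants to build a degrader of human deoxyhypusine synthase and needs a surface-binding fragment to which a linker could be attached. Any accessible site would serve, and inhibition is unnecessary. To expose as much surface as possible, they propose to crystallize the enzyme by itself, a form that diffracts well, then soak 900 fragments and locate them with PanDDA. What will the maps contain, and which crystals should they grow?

Start from the density at position x in crystal i, written schematically as

ρᵢ(x) = μ(x) + Lᵢ(x) + Pᵢ(x) + εᵢ(x).

Here μ is the mean fragment-free density, L is the change due to binding, P is the protein's own variation between crystals, and ε is noise. PanDDA scores departures from the mean against their expected spread, σ:

Zᵢ(x) = [ρᵢ(x) − μ(x)] / σᵢ(x) = [Lᵢ(x) + Pᵢ(x) + εᵢ(x)] / σᵢ(x).

An unusually large P can therefore create an event when L is zero. Better diffraction reduces ε without removing P.

In this enzyme's apo crystals, such false events swamp the analysis, and they come chiefly from the disordered NAD-binding loops. Growing the crystals with NAD orders those loops and makes real binding interpretable.

The trade is the NAD pocket, which a degrader handle does not need. The team should therefore combine 20 mg/mL protein with 5 mM NAD, crystallize it with an equal volume of mother liquor, and seek its surface fragments in those co-crystals.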